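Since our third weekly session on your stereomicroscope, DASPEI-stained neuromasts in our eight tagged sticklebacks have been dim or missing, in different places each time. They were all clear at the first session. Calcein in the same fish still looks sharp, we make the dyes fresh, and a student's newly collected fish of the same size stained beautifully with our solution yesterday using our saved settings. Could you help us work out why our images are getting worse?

Most likely it's the repeated DASPEI, which can make stickleback neuromasts label unreliably, while weekly calcein stays sharp. The student's fish clears the microscope and dye. The effect isn't seen everywhere, so check by staining your eight beside tankmates handled identically but never given DASPEI.

If only yours are patchy, follow their plates with calcein alone and discard their later neuromast counts. Chart neuromasts in fresh fish each week, giving calcein, then DASPEI once a day or two later, and match the groups by plate count.

If both are patchy, suspect abrasion or housing. Move fish in cups of water, avoid nets and sponges, and image them submerged under brief, dim illumination. Stain before anaesthetising, since tricaine can reduce uptake. Rest four fish for two weeks to see whether they recover, and check for copper, ammonia and skin parasites. Should gaps persist, phalloidin on a fixed fish will show whether hair bundles are actually missing.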